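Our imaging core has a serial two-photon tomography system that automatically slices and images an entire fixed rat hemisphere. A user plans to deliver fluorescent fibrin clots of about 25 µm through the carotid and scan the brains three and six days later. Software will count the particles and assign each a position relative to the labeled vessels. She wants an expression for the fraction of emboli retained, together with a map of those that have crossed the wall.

Suppose N clots are injected, a fraction d lodges in the imaged volume, and a fraction S(t) of those remains detectable. The expected count is C(t) = N × d × S(t).

For small fibrin clots in rats, S can approach zero within 24 hours, inside and outside vessels, despite persistence for days in mice. Even a complete day-three scan may therefore contain nothing to map.

A zero could also mean d = 0. To separate these explanations, co-inject a small known number M of differently colored polystyrene beads. They persist, giving B = M × k × d, where k represents their relative lodging and detection. Discard brains with negligible B.

Dividing cancels delivery: C/B = N × S(t)/(M × k). With a constant mixture and S(0) = 1, it follows that S(t) = (C/B at t)/(C/B at zero). Fragmentation biases this upward.

The decline is poorly characterized, so measure it for her preparation, provisionally at 0, 1, 3, 6 and 24 hours. Map fibrin while S remains substantial, and reserve multiday scans for bead extravasation.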